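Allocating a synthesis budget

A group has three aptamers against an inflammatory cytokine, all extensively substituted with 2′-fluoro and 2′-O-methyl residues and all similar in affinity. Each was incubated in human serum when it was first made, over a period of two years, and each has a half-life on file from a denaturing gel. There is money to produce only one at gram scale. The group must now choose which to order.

Records like these accumulate as each new molecule meets whichever serum is in the freezer. Every half-life therefore reflects both the aptamer and that serum's nucleases. Changing the human serum can shift the value more than tenfold, so buying the apparent winner may simply reward a mild bottle. A 24-hour requirement is no safer, since even an approved drug's oligonucleotide can pass in one serum and fail in another.

Before ordering, obtain at least three separate human sera without heat inactivation. In each, run all three candidates beside a clinically validated aptamer, such as pegaptanib's oligonucleotide, matching concentration, serum fraction, PEG status and, where possible, end protection. Incubate at 37 °C, taking a prequenched zero and samples from 5 minutes to 24 hours. Fit the intact fraction to exp(−kt), calculate 0.693/k, and divide by the benchmark's half-life in that serum.

Fund a candidate that at least equals the benchmark in the harshest serum, lasts long enough in the others, and still binds. This rule has not been formally validated, so repeat close rankings before spending.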